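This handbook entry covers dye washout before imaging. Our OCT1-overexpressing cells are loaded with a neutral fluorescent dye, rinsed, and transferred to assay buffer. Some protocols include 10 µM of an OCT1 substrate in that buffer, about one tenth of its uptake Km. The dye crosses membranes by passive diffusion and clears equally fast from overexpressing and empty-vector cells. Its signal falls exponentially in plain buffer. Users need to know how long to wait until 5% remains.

1. Identify the exit route. A second substrate can markedly increase retention, even below its Km, when the probe depends on OCT1 to leave. This dye leaves by diffusion, so there is no OCT1 export to inhibit. Use the ordinary buffer washout curve for both conditions.

2. Subtract the signal from unloaded cells, because autofluorescence would otherwise look like retained dye. Keep illumination low so that bleaching does not look like release.

3. Fit F(t) = F(0) × exp(−kt) to the corrected readings. One rate constant is sufficient because the decline is exponential.

4. Calculate the waiting time as ln(20)/k, or about 3/k, since 5% is one twentieth of the starting signal. For example, a half-time of two minutes calls for about nine minutes of washing.

5. Apply that same time to wells containing the OCT1 substrate. Occupying the transporter does not close the dye's route through the membrane.

6. Match the temperature, buffer volume and buffer changes used for the fitted curve. Temperature affects permeability, and dye left outside can diffuse back in.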